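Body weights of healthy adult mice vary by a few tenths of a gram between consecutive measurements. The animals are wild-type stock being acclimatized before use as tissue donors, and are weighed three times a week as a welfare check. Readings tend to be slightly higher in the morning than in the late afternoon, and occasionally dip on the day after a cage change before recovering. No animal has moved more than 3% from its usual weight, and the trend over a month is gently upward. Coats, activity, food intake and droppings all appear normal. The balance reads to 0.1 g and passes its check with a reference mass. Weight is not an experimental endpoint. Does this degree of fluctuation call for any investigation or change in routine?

No, this is normal variation, and it needs no investigation or change in routine. A few tenths of a gram is only 1 to 2% of an adult mouse's weight, which a meal, a drink or a full bladder can account for. Mice eat mostly at night, so they are heavier in the morning, and a cage change briefly disturbs their feeding and activity. The gentle upward trend is what you would expect of healthy stock settling in.

Carry on with your current checks. Your facility's or protocol's limits take precedence, but the usual reasons to look more closely would be:

- An animal loses around 5% of its usual weight and has not recovered by the next weighing, or declines steadily over several weighings.
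- Loss reaches 10%, which warrants a prompt word with the animal care or veterinary staff.
- A mouse looks hunched, ruffled or quiet, whatever it weighs.
- A whole cage drops together, in which case check the water supply first.

If you ever get a surprising reading, reweigh the mouse and compare it with an earlier value from the same time of day. Noting cage changes on the weight sheet also makes the small dips easy for others to interpret. On what you describe, these animals are fine to use as planned once their acclimatization period is complete.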